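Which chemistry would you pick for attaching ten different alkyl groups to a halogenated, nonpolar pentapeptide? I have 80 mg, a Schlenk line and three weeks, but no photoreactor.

I would choose palladium-catalysed Negishi coupling, making the organozincs in situ from alkyl iodides and zinc dust. It needs no light or added base, tolerates backbone amides, and covers primary and many secondary groups with one procedure. I am assuming an aryl bromide or iodide; a chloride would be considerably harder.

Budget 15 mg for optimisation, 5 mg per analogue and 15 mg for repeats, which should give roughly 1–3 mg of each successful product. Start with vacuum-dried peptide at about 20 mM in dry, degassed DMF or DMF/DMSO, five equivalents of iodide, ten of freshly acid-washed and dried zinc, and 10 mol% Pd(amphos)2Cl2. Stir vigorously under argon at 40 °C and check by LC-MS at two hours and overnight, allowing up to 48 hours.

Solubility is the likeliest obstacle, so test it first, as nonpolar pentapeptides that dissolve poorly in neat DMF tend to stall and lose halogen. If the peptide clouds or gels, try 3:2 DMF/DMSO, keeping DMSO the minority solvent because coupling tends to be poorer in neat DMSO. The best ratio may vary with the peptide, so compare 3:1 too, with NMP or dry LiCl as fallbacks. Untouched halide in a clear solution usually means inactive zinc, which a little iodine can wake up, while dehalogenation suggests moisture or sluggish coupling. For secondary groups, use preformed organozinc in excess with CPhos Pd G3 to limit isomerisation, and check by NMR because the isomers have identical masses. Tertiary groups are unlikely to be worth the material.

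The best alternative for primary chains available as terminal alkenes is hydroboration with 9-BBN followed by Suzuki coupling with Pd(dppf)Cl2, provided the peptide tolerates base. For methyl or cyclopropyl, Suzuki coupling with the boronic acid is convenient. Nickel-catalysed reductive coupling is attractive if you mainly have alkyl bromides, but usually takes more optimisation.

Spend the first week establishing conditions on a protected halogenated amino acid and then 1–2 mg portions of peptide, the second running the series, and the third on purification and repeats. Work out the HPLC separation from dehalogenated peptide early, and remove palladium with thiol resin before any assay. If nothing works after the first week, alkylate the amino acid and assemble the peptides in parallel on resin.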